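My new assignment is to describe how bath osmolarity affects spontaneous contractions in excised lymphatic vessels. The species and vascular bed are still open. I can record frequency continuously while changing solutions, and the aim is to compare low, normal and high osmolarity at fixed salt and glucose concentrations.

Whatever solute I vary must leave the rhythm alone. Sorbitol fails that requirement in rat diaphragm, where substituting it for glucose can roughly halve frequency without any osmotic change. Varying it would entangle dose with osmolarity, even after baseline correction. Mannitol is my better candidate, although evidence across tissues is thin.

Glucose comes first, because high levels suppress some vessels, including mouse popliteal lymphatics. I'll test my intended level against about 5 mM and pick one that doesn't slow them.

Next I'll record 5 minutes in glucose-only solution and 20 in an iso-osmotic mannitol control, alongside vessels never switched. Their period of agreement is my entire mannitol allowance, about 20 minutes for rat diaphragm with 16.5 mM glucose. Equilibrating in mannitol would spend it, so I'll equilibrate without it.

For each bath, mannitol in mM is roughly target minus measured base osmolarity, which I'll verify by osmometer. Each specimen gets a 5-minute control baseline and one test bath, scored every minute against time-matched controls for peak and late responses.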